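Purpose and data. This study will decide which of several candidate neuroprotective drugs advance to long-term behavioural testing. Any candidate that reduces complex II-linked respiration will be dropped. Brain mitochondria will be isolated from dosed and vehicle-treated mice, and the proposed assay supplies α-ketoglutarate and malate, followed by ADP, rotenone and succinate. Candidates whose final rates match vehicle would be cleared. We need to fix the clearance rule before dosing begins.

Clearance will rest on runs started with glutamate and malate. The proposed α-ketoglutarate start removes upwards of roughly 40% of the succinate rate in this material, and rotenone does not prevent the loss. It can also make groups that differ by about a fifth appear equal, which could send a harmful candidate into behavioural testing.

Assay. Chambers will receive 10 mM glutamate and 2 mM malate, with no α-ketoglutarate, before ADP, rotenone and succinate. Any measurement of α-ketoglutarate oxidation will use another aliquot.

Estimate. We will calculate each animal's absolute succinate plateau per milligram of protein, then each drug's difference from vehicle with a confidence interval. Respiratory control ratios will be secondary, as they can hold steady when phosphorylating and non-phosphorylating rates both drop.

Other runs. Any succinate values obtained after α-ketoglutarate will be labelled with their substrates and excluded from clearance. We will not scale them up, because a constant factor cannot reveal a concealed difference.

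Rule. A candidate advances only if its glutamate-start interval excludes a loss larger than a margin agreed before dosing.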